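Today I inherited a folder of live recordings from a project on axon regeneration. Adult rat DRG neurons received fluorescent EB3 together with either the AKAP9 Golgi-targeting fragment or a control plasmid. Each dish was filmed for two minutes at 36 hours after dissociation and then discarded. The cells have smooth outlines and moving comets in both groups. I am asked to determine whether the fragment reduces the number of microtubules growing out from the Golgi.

These are two-minute movies taken at 36 hours, which is a suitable use of the fragment. I would turn to marked CRISPR knockout if the same neurons had to be followed to 64 hours, since the fragment's toll on viability would then be confused with failed axon initiation. Here nothing depends on their lasting beyond the brief recording, and they were in good condition during it. I will keep the data, count comets leaving the Golgi per minute with the labels hidden, and compare the two groups using each rat's mean.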